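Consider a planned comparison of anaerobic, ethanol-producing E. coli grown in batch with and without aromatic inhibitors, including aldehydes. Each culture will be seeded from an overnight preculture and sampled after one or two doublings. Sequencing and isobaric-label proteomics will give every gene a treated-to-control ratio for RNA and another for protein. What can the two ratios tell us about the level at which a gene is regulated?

Bacterial mRNA is replaced within minutes, while most proteins stay until growth dilutes them. An RNA ratio therefore describes the present, and a protein ratio includes the past.

After n doublings, the inoculum's share of biomass is f = 2^(−n). For a stable protein with level I in the inoculum and average level S in new biomass, the measured level is

P = fI + (1 − f)S.

At one or two doublings, f is a half or a quarter. A control with high I and low S can thus match a treated culture with higher S, without any change in translation.

In these cultures, frmA and sulfur assimilation transcripts rise early while their proteins are abundant on both sides and barely differ. In stationary phase, untreated cells express them more strongly. My bet is that the control does start with a high I, though an overnight might never get that far and the proteins might just be slow followers. The equation tells us what to do.

1. Shrink f. Getting it below one fifth requires n > log2(5), or about 2.3 doublings, so sample again beyond that. The decline is smooth, with no sharp cutoff, and you should note any change of growth phase. Agreement improves overall, although sulfur assimilation genes stay discordant.
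2. Examine P itself, because a ratio near one hides whether both levels are high.
3. Allow for isobaric compression. Calculate z = (log ratio − mean)/standard deviation across genes, separately for RNA and protein.
4. Measure I for one or two discordant proteins by a targeted assay of both inocula.
5. Try changing I. My first try would be precultures held in prolonged exponential growth, run beside overnights, with RNA and protein compared after one or two doublings. Adopt them if the control overnight is loaded with those proteins and the gap closes.

Reserve altered translation or turnover for gaps that starting levels, compression and lag cannot explain. For the early sample, state n and report transcript induction with no protein difference detected.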